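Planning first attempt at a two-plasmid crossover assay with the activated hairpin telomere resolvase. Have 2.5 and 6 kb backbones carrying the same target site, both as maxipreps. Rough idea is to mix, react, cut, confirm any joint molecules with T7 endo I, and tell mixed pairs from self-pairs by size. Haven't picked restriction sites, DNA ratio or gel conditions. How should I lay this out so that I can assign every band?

Plan to identify junctions by their individual arms. At perfect inverted repeats, T7 endo I can cut junctions made by hyperactive TelA mainly into single arms, apparently by cleaving all four strands. Other resolvases may differ.

I would cut each plasmid once, about 0.5 kb from the target in the small one and directly opposite it in the large one. That gives arms of 0.5 and 2 kb, and 3 and 3 kb. The equal arms help because a palindromic target can pair in either orientation, and both then give the same mixed products. If your sites differ, list every arm and pairwise sum and keep diagnostic bands at least 10% from their neighbours.

After restriction, unreacted plasmids run at 2.5 and 6 kb. Junctions total 5 kb for small self-pairs, 8.5 kb for mixed pairs and 12 kb for large self-pairs, but migrate anomalously, so identify the mixed one by its need for both plasmids. Gel-purify and digest each slow band separately. Expect mainly 0.5 and 2 kb from small self-pairs, 3 kb from large ones, and all three from mixed pairs. Ordinary hairpin resolution gives these sizes too, so run purified junction without nuclease, and digest unreacted linear plasmid to exclude cutting of the target itself.

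Any two-strand cleavage adds parental sizes, a diagnostic 3.5 and 5 kb from mixed pairs, and 1 and 4 kb from oppositely aligned small plasmids. Making the target's centre asymmetric does not reliably restore these. A 3.5 kb band without T7 endo I suggests completed crossovers.

Start equimolar at about 5 nM each, or 165 and 400 ng per 20 µl, sampling at 10, 30 and 90 minutes. Run each plasmid alone, the mixture, and the mixture without resolvase. Stop with SDS and proteinase K, clean up, restrict and isolate the junctions, then split with or without T7 endo I, trying 1 and 5 units for 2 to 15 minutes at 30 °C. Skip heat inactivation and work promptly, since linearised junctions can be lost by branch migration.

Run 0.8% agarose in TAE at 1 to 2 V/cm without ethidium, then post-stain. If bands overlap, recut with an enzyme unique to one backbone, and if mixed junctions are faint, try a threefold molar excess of the small plasmid. Check both maxipreps uncut first, since negative supercoiling favours recombination over hairpin formation.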